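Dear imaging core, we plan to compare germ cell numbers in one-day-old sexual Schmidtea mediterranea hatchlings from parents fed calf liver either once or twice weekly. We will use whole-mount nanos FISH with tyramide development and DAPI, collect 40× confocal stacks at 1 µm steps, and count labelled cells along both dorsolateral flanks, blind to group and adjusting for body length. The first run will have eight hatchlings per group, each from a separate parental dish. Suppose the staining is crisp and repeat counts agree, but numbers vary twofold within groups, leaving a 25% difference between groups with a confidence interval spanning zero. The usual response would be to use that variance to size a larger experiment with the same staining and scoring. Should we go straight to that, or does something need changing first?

A larger run will narrow the interval but preserve any bias, so we should ask whether feeding could change our counts without changing germ cell number. Better-fed parents might produce thicker or yolkier hatchlings that stain or image less well. With crisp staining in such small animals, though, we have no sign that one group's cells are being hidden. Tyramide can blur neighbours together, but we have DAPI to separate them, and 1 µm steps sample each nucleus several times. Blinding and agreement between counts also make scoring an unlikely source of the spread.

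Could we be comparing animals at different stages? Hatching is an imperfect developmental clock, and the nanos population is still being established around then. But both groups are collected at the same age, we adjust for length, and nothing suggests a systematic offset. Feeding might itself change length, which means our comparison concerns germ cells for a given body size. That is a sensible question and the one we planned to ask. Shared capsules or dishes would matter if we had treated siblings as replicates, but each hatchling comes from its own parental dish.

That leaves the question of whether the scatter itself signals trouble. Embryos share a capsule's yolk with varying numbers of siblings, so a twofold range in a small, developing cell population is believable. Eight roughly normal observations typically span about three standard deviations, which puts our standard deviation near a quarter of the mean. The 95% interval on the group difference would then extend about 27 percentage points either way. An inconclusive 25% difference is therefore just what a sound experiment of this size could give, whether or not the effect is real.

We can be fairly confident that what we lack is replication, so let's go straight to the larger experiment with the same staining, scoring and one hatchling per dish. We should size it from the length-adjusted variance for the smallest difference we would care about, since the observed 25% is only a rough estimate.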